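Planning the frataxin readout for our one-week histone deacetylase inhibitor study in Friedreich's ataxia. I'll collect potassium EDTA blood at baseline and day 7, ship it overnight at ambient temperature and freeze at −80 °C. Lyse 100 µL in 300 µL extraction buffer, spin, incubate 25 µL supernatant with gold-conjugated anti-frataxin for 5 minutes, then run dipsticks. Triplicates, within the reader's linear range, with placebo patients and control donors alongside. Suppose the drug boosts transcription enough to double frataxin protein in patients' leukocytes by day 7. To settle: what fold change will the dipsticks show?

Let's draw what goes into the lysate. Each microlitre of blood holds roughly five million red cells, 250,000 platelets and 7,000 leukocytes. Red cells lack mitochondria, but they retain an extramitochondrial form of frataxin, which ordinary frataxin antibodies should also recognise. Their numbers make them the largest contributor.

Can that pool respond? Red cells have no nuclei and live about 120 days, so we replace only about 6% in a week, mostly with cells whose development began before dosing. Platelets turn over in seven to ten days, so they could respond partly, after a lag through megakaryocytes.

Our fold change is then about one plus the leukocyte share of baseline signal. To see even 1.8-fold, we would need leukocytes to supply 80%. A rough but more realistic share is 10 to 20%. Overnight shipping matters much less, since a similar proportional loss at both visits cancels.

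We should expect roughly 1.1 to 1.3-fold, allowing a little from platelets, which could be hard to distinguish from placebo despite a real doubling. To see the twofold effect, we should isolate leukocytes or mononuclear cells before freezing, wash out red cells and platelets, and load equal protein.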